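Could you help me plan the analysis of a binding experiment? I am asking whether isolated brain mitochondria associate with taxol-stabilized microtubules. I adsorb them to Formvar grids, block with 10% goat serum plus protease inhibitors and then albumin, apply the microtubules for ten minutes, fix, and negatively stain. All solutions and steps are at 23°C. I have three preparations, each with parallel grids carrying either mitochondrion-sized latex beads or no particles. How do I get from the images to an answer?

You can use the standard comparison with the grids you have. One thing I check in these assays is whether the temperature rises after blocking. A film blocked on ice and then incubated at 37°C can retain microtubules that masquerade as binding partners, and the remedy is to block again with serum at the warmer temperature. Your blocking and binding both took place at 23°C, so the film was already blocked under assay conditions and needs no additional round.

1. Examine random fields on the particle-free grids to establish your routine background. They should show few microtubules.
2. Write down what counts as touching, and apply that rule to every image.
3. For each preparation, calculate the proportion of mitochondria with at least one contact. Do the same for its beads, which estimate incidental contact.
4. Report the three paired differences and their spread, treating each preparation as one replicate.

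A consistent excess over the beads would support association with preformed microtubules, although it would not identify the protein responsible.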